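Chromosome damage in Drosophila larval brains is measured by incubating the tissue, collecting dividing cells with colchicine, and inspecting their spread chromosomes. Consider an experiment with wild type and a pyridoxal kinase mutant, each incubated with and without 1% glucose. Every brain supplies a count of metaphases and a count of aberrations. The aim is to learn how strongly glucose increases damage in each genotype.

Start with how a cell becomes countable. Colchicine removes its spindle and holds it in mitosis with chromosomes that spread well. If a brain contains M mitotic cells and a fraction r retain spindles, then M × (1 − r) are properly arrested.

Treating all dishes alike gives equal arrest only if r is alike. It is near zero in three groups, but about 0.4 in mutants given glucose. That group has only about 0.6M properly arrested cells, and some of the others escape into anaphase.

A remedy must lower r while leaving damage alone. Pyridoxal phosphate lowers r but suppresses breakage, so it suits only rescue controls. Extra colchicine is untested. Tyrosine brings r to roughly 0.2 without detectably shifting breakage, raising the arrested pool to about 0.8M. It may counter the loss of tubulin's terminal tyrosine, although this is unproven.

The procedure follows from these points.

1. Because tyrosine dissolves poorly, prepare it at 1.7 mM (0.31 mg/mL) in warm 0.7% NaCl, and cool before adding 10% fetal bovine serum.
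2. Because only genotype and glucose should vary, give all four groups tyrosine from the outset.
3. Incubate in 2 mL for four hours at 25°C, bringing the same dish to 10 µM colchicine at 2.5 hours. Then treat hypotonically and fix.
4. Because metaphase yields differ, express each brain's damage as 100 × aberrations / metaphases. Seek 800 metaphases from no fewer than eight brains per group. Where shattered chromosomes defeat counting, use the percentage of aberrant cells for all groups.
5. Because r stays above zero, look for anaphases and estimate r in parallel brains immunostained for tubulin.
6. Because the evidence that tyrosine is neutral is slight, also score glucose-treated mutants without it. Expect similar breakage, since the gain is in arrest.

These premises are established for one allele at 1% glucose. With fructose, B6 antagonists or other cells, measure r first. Without added sugar, tyrosine is not needed.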